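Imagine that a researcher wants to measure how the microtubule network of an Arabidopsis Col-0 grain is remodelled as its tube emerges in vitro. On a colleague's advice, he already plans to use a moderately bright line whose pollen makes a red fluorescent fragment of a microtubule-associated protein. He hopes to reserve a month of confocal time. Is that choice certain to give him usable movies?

No, although it is the right choice if the line is LAT52::mCherry-MBD, carrying the MAP4 microtubule-binding domain. This reporter labels Col-0 pollen in vitro from soon after hydration through tube growth, but labs have had differing results with it and with its rivals. What he must verify follows from what produces a usable movie.

First, the label has to outline the filaments that are present. Antibodies reveal microtubules in grains, yet tagged tubulins there are mostly diffuse, even pollen isoforms under native promoters in their own mutants. mCherry-EB1 fusions fail in tubes as well as grains. The reasons remain unresolved, so a construct's design alone cannot guarantee success. He should therefore look at two or three MBD lines, together with any other marker he owns.

Second, the picture depends on the stage. MBD is diffuse in dry grains and at first only faintly marks the region around the vegetative nucleus and sperm cells. He should therefore judge grains after 10 to 30 minutes of hydration, watching for a central cage to form before germination. In 2-hour tubes, he should find long shank bundles and short subapical microtubules.

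Third, fluorescent strands must really be microtubules, in which case a depolymerising drug will remove them. He should split samples at each stage, giving half 1.5 μM oryzalin for 15 minutes and half the matching DMSO. The strands must vanish in the first and remain in the second.

Fourth, the movie comes from a transgenic cell that has to represent ordinary pollen. He should compare germination, tube growth rate, fertility and anti-β-tubulin staining with wild type. A moderately fluorescent homozygous line can meet that standard, though moderate brightness has not been shown to be necessary or optimal.

He should give his first sessions to these checks, then devote the rest of the month to filming an MBD line that passes.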